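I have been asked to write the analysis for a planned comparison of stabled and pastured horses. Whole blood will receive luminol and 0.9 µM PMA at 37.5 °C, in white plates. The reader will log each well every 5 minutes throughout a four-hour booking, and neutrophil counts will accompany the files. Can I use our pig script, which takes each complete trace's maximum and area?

A tool moving between species makes me wonder whether a time limit travels with it. Stopping when fast cases finish makes slow ones look deficient, as when a phage selection ends after the customary few rounds and misses rare binders, possibly because they bind weakly and multiply slowly.

That error needs observation to end before the response does. Horse blood in this assay peaks near 50–60 minutes, compared with 10–15 for pigs, so a short recording would catch only the ascent. It needs at least 90 minutes.

These traces will cover 240, and the script uses every point, so no early cutoff exists. I will divide the readings by neutrophil count and take the maximum and area with the script as it stands.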